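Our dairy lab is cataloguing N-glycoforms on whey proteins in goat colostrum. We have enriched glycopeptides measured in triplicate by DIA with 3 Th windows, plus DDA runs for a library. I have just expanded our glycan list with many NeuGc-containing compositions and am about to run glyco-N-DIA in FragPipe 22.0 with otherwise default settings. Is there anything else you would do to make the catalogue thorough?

I would base the catalogue on a direct search of your DIA files. Your expanded list lets FragPipe identify more compositions, but only those with UniMod identifiers enter the library. The others stay invisible to DIA matching however often you identify them. Losses can approach half in plasma, and you will need to measure them for colostrum.

Give your list to Byonic and let it determine precursor masses and charges from MS1. Permit two precursors per scan, with errors of 10 ppm for precursors and 20 ppm for fragments. Apply a 1% false discovery rate to each run and require detection in at least two replicates. Feeding DIA to MSFragger as DDA is likely to yield next to nothing, and DIA-Umpire recovers only a modest fraction.

This advice rests on limited plasma evidence, so build the library too. Count its unique peptide-glycan pairs and divide by the number accepted from DDA, composition by composition. It may also contribute hits that Byonic misses.

Finally, review important spectra manually. NeuGc plus fucose has the same mass as NeuAc plus hexose, so check oxonium and Y ions.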